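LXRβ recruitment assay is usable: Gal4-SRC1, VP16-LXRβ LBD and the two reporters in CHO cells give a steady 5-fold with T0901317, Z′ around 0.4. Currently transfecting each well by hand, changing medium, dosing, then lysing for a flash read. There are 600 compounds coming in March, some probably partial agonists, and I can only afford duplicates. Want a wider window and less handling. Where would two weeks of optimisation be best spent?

I'd spend week one on the window, starting with RXRα, and week two on handling.

1. Try RXRα plasmid, fused to neither Gal4 nor VP16, at 1:1 with LXRβ. The partner may be limiting for recruitment, which could hide weak agonists. LXRβ in CHO may not need it, so compare with and without. Cross this with a receptor titration, as either can raise the baseline.
2. Compare your serum with lipoprotein-deficient serum, which may lower background from sterol ligands.
3. Transfect one batch in suspension and dispense it, removing well-to-well transfection differences. Freezing a large transfected batch is also worth testing.
4. Dose without changing medium and use an add-and-read dual glow reagent.

Choose conditions by Z′, aiming above 0.5 on two separate days, and check that duplicates reliably detect T0901317 at around its EC30 as a stand-in for partial agonists. If the window stays narrow, try an SRC2 bait or swap the fusions.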